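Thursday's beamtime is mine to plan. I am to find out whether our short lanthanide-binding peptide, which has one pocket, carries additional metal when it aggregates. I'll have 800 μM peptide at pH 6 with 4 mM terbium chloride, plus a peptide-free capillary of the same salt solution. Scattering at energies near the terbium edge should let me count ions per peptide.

I could easily mistake an inflated count for extensive binding outside the pocket. Even with that reference capillary subtracted, a uniform sphere gives these aggregates about ten times too many ions. It books all locally enriched terbium as bound. So I need a distinct terbium chloride phase alongside the complex and water, refined against the nonresonant, cross and resonant signals together. I expect the model to estimate roughly two ions per peptide, which already includes some beyond the pocket. I'll judge additional binding solely from the peptide phase's ratio.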